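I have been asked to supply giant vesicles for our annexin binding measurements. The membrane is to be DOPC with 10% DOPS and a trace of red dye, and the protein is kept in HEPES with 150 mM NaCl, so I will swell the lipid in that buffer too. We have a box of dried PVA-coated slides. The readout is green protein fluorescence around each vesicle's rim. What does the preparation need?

Each rim has to be exposed to the protein, so I need vesicles that float alone. That makes the NaCl my main concern. At this concentration I should expect tightly packed domes anchored to the PVA, and a tap would shed them in bunches. Sonicating would only give me small, damaged vesicles.

So I will keep the lipid sparse and lift the vesicles off with a pipette. The volume in µl is 1.3 times the area in cm², divided by the concentration in mg/ml. My 4 cm² patch therefore takes 5.2 µl at 1 mg/ml. After two hours under vacuum and an hour in 1 ml of buffer, I will ease 200 µl in and out just over the surface, taking care not to knock anything. A cut tip will carry the harvest onto glass blocked with beta-casein (3 mg/ml, five minutes).

This advice comes from qualitative observations of DOPC, and charged DOPS may change things. I will tap a parallel chamber and count single, clustered and defective vesicles from both.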